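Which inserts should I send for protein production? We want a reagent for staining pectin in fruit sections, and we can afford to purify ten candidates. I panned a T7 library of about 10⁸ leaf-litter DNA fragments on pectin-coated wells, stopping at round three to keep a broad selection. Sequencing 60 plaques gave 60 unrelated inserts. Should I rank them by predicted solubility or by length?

Do not order any yet, because they are probably background. With carbohydrate targets, each round may multiply a binder's share by only about 15. Starting from 10⁻⁸, three rounds give roughly one in 30,000, whereas six give about 10%. Ranking cannot find a protein you never picked. Continue the same pool toward round eight, check plaques along the way, and spend your budget on sequences that recur. That 15-fold figure is only a rough guide, so check yours by tracking a known binder spiked into empty phage.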